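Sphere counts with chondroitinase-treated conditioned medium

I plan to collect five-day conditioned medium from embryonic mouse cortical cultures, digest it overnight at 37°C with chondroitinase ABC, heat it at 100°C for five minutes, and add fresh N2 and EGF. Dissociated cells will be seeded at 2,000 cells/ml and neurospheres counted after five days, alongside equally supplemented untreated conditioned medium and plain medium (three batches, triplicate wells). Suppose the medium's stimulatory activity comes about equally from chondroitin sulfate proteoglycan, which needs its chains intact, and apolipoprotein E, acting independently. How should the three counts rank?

The digested medium differs from untreated conditioned medium in more than its chondroitin sulfate chains: it has also spent a night at 37°C and been boiled. Those effects do not cancel in the comparison, so the main question is whether apolipoprotein E survives them. If boiling destroyed it, both activities would be lost, the count would fall to the plain-medium level, and the proteoglycan would wrongly receive all the credit.

That would require nearly complete, irreversible inactivation. Apolipoprotein E does unfold well below 100°C, but it is a flexible, largely helical protein with no elaborate disulfide-bonded fold to recover. Exchangeable apolipoproteins generally refold on cooling, and bound lipid stabilises them. In dilute, serum-free medium there is also little bulk protein to coagulate and trap it. Some loss is plausible, but substantial activity should survive five minutes, and partial loss would narrow the gap above plain medium without changing the order.

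Heating could also damage ordinary medium components, which would have to become limiting to pull the count down to baseline. Fresh N2 and EGF replace the most vulnerable essential proteins, and such brief heating leaves most basal nutrients intact, so this effect should be small. Enzyme carryover is likewise minor, because chondroitinase ABC is heat labile.

The expected ranking is therefore untreated conditioned medium highest, digested and heated medium intermediate, and plain medium lowest. With complete digestion and roughly additive contributions, about half the increment over plain medium should remain. For illustration, counts of 20 in plain medium and 60 in untreated medium would imply roughly 40 after digestion. An aliquot incubated and boiled without enzyme should stay near the untreated count, and including it would allow the size of the drop to be assigned specifically to chain removal.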